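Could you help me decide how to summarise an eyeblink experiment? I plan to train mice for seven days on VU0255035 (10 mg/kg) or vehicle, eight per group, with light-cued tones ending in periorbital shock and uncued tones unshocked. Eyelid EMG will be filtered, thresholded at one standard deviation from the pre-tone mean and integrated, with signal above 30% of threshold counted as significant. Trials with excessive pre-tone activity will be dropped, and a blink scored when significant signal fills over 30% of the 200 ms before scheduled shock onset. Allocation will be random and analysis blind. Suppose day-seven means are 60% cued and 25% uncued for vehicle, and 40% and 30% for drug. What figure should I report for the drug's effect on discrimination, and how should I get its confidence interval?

Discrimination is the gap between cued and uncued responding: 60 − 25 = 35 percentage points for vehicle and 40 − 30 = 10 for drug. Your scoring threshold may count some background activity as blinks, but it applies to both trial types, so that contribution should largely cancel within each animal.

The mouse is the independent unit, so calculate each animal's day-seven cued-minus-uncued percentage from its retained trials. Then compare the two sets of eight scores, using their standard deviations to obtain SE = √(s²drug/8 + s²vehicle/8).

Report a 25-percentage-point reduction in discrimination, with a Welch 95% confidence interval of −25 ± t × SE, where t is about 2.1–2.4, depending on the degrees of freedom.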